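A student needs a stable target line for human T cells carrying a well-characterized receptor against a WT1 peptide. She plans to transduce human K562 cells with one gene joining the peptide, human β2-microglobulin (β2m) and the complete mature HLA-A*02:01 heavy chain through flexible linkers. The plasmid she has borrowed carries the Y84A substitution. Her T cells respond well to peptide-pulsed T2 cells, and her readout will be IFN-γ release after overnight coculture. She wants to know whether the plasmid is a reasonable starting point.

**1. When is a Y84A single-chain trimer a doubtful choice?**

The concern arises when HLA-A2 α1 and α2 are joined to mouse H-2Kb α3 and built with mouse β2m. With either Y84A or a disulfide trap, that chimera can fail to stimulate a proven TCR at all. Its best-supported starting design uses human β2m, native Y84 and H74L, although nobody has established which change restores recognition.

**2. Does that concern apply to her plasmid?**

It does not. Her heavy chain is HLA-A2 throughout and her β2m is human, so there is no mixture of species. Y84A is a standard way to make room for the peptide linker in a fully human trimer. She should use the plasmid as planned, with no need to add H74L.

**3. Which routine checks remain?**

She should confirm surface HLA-A2 and compare IFN-γ release against a matched trimer carrying an irrelevant peptide, keeping pulsed T2 cells as the positive control. A specific response will show recognition of the tethered peptide, but will say nothing about natural WT1 processing.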